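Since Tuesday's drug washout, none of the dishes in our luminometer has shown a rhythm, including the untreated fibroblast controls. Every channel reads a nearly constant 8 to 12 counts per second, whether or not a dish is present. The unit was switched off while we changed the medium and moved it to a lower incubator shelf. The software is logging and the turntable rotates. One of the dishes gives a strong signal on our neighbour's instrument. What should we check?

The photomultipliers are most likely not getting high voltage, or are shuttered, following the move. Identical counts with and without a dish mean the instrument isn't seeing light, and your neighbour's reading shows that at least that culture is glowing.

Save the data and power down, then reseat the detector power and signal cables at both ends, looking for bent pins or a separate supply left unplugged. The motor and logging can work without the detectors. Next, check that the lid or door closes fully and engages any light-protection interlock, since the new shelf may twist the case or trap a cable. Restart in the manual's order and confirm that high voltage is enabled and any shutter opens, as settings may have reset.

Test with the known bright dish after each change, which takes only minutes. Compare empty readings with your old background too. A lower count suggests unpowered detectors, while normal dark counts favour a closed shutter or misalignment, so rehome the turntable and check that it's level.

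If nothing helps, send the manufacturer both instruments' readings. Don't open the high-voltage housing or expose powered tubes to room light.

Meanwhile, move your priority dishes to the neighbour's machine without changing the medium, which could reset them. Treat everything since Tuesday as missing data, because the cultures may have been cycling throughout.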